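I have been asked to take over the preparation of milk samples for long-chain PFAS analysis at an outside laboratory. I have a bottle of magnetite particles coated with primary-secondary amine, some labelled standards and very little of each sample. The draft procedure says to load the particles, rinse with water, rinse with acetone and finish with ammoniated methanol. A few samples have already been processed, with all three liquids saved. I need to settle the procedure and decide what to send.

The decision that matters most is what I do with the acetone. The draft assumes cartridge behaviour, with PFAS staying bound until ammonia arrives. On Fe3O4-PSA, acetone alone releases them, so the basic fraction could give me a false negative. For the samples already processed, I will send the acetone and store the rest.

For the others, I will remove fat before loading.

1. I add labelled standards to 2 g of milk, then extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. I centrifuge, hold the supernatant at −20 °C for an hour, and filter it.
3. I dilute 1 mL twentyfold with water and set the pH to 6, because the surface loses its positive charge near pH 8.
4. I vortex with 20 mg of particles for ten minutes and separate them magnetically. Extra sorbent or time can reduce recovery.
5. I sonicate the particles in 2 mL of acetone for 30 seconds and keep the liquid.
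6. With the particles removed, I evaporate almost to dryness under nitrogen, redissolve in 200 µL of methanol and pack in polypropylene without PTFE liners.

The evidence rests on one laboratory's particles, and the split across successive fractions is an inference. Before using more real samples, I will therefore measure every fraction from blanks and spiked control milk. Here I add the labelled standards after elution so that they cannot conceal losses. Absolute recovery is 100 × (amount found − unspiked amount) / amount added, adjusted for the aliquot. For the finished method, I want corrected recoveries of 70–120% and relative standard deviations under 20%.

If anyone asks for short-chain PFAS or neutral precursors, I will have to test those separately.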